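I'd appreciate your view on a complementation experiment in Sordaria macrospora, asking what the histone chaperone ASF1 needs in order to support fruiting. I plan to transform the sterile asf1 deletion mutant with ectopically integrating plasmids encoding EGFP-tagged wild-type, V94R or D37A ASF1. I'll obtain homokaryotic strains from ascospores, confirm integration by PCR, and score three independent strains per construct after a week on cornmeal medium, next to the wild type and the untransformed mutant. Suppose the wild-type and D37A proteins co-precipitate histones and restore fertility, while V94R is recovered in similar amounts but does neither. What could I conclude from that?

If this gave me a wrong answer with every control looking fine, I would first suspect the step from "V94R cannot bind histones" to "that is why it cannot support fruiting". The substitution might also disturb folding, nuclear localisation or another interaction. Similar recovery argues against instability, though it doesn't prove correct folding. Still, V94 lies in the conserved surface that contacts histone H3, so a specific binding defect is much the likeliest explanation, and the EGFP tag lets me check localisation easily.

I would also look at the ascospore step. Sterile transformants need a cross to yield spores, which could reintroduce native asf1, and PCR for the plasmid would not reveal that. I would confirm the deletion background in the chosen progeny. But a native allele would produce false fertility, so it cannot explain V94R sterility, and it would have to recur across independent strains to explain the rescues. Likewise, damaging integration sites are very unlikely to account for all three V94R strains.

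I would conclude that the results strongly support a requirement for histone binding by ASF1 in fruiting body development. The tagged wild-type protein is functional, and D37 is not essential for either histone co-precipitation or fertility under these conditions. Because D37A still binds histones, its rescue agrees with that reading. The evidence rests on one binding-defective allele, and it does not show which downstream process, such as nucleosome assembly or gene regulation, fruiting needs.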